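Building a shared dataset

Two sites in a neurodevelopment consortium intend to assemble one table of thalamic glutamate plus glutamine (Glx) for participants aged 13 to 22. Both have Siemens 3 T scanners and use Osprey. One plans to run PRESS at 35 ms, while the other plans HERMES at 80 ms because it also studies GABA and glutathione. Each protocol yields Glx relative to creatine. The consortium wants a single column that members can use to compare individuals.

Acquire short-echo-time PRESS at both sites, and build the shared column from it. At the HERMES site, this means a further scan of the same voxel, with 64 averages repeated every 2 seconds. It adds about two minutes, plus setup and a water reference.

The obvious alternative is to align the sites' means and merge the values. However, in young people measured under these conditions, neither the HERMES sum nor its GABA difference spectrum reliably ranks individuals by Glx as PRESS does. Shifting or stretching a site's values preserves its internal order, so the distributions would match while the disagreement remained. Tissue correction does not dependably remove it.

Different laboratories obtain different results, so the HERMES site should examine its own paired scans. It should correlate each HERMES estimate with PRESS using Spearman's coefficient and report confidence intervals. Convincingly strong agreement supports substitution for ranking, but not for absolute values. Store HERMES Glx in separate fields marked exploratory, and admit only PRESS values to the pooled column.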